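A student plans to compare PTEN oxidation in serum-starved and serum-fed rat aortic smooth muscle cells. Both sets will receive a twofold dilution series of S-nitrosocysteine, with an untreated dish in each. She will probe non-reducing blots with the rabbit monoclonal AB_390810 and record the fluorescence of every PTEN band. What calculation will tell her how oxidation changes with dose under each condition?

A band's brightness is the amount of protein multiplied by how well that form is detected. Write the reduced signal as a × r and the oxidized signal as b × x, where r and x are amounts. The customary ratio, bx/(bx + ar), gives the true fraction only when a and b are equal.

With these cells, this oxidant and this antibody, b is smaller, so the ratio underestimates oxidation. The size of the error is not established. Purely as arithmetic, if b were a tenth of a, a half-oxidized sample would read about 9%.

Dividing the treated reduced signal by the untreated reduced signal cancels a and never involves b. Thus

loss = 1 − (treated reduced band/untreated reduced band).

This tracks oxidation provided the missing protein is still present, which DTT can show.

She should split each SDS lysate, controls included, into aliquots with no reductant, 20 mM DTT or 20 mM ascorbate, and shake them for 30 minutes at 25°C. Any alkylator added at lysis must be removed first. Leaving thiols unblocked means she cannot show that the bond formed in the cell. She then quenches with non-reducing sample buffer containing 100 mM maleimide, blots equal loads on one gel and views whole lanes. She normalizes to total protein, never summed PTEN.

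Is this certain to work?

No. It works whatever causes the poor detection, but gives an index rather than a calibrated fraction, and it needs DTT to restore the control signal at every dose. Failing that, she must look for protein loss, irreversible oxidation or incomplete reduction.

In this system DTT restores the band and ascorbate does not, pointing to a disulfide. Before trusting her own ascorbate negative, she should test the treatment on a known S-nitrosothiol.

Once she confirms that the summed bands fall below the DTT-restored signal, she should report loss from the no-reductant lanes, using each serum condition's own control.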